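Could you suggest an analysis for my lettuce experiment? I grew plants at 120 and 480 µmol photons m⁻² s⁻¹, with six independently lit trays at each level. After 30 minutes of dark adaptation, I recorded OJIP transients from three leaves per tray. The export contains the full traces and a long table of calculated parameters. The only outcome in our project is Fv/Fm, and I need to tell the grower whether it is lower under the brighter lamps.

You can use the ordinary calculation. Different growth lights do cause trouble when people compare energy fluxes per reaction centre. Those fluxes come from the initial slope, which is lowered when photosystem II units share excitation, and plants raised in dim and bright light may share it to different degrees. In that case, each trace's fluxes should also be tested after multiplication by 1 + C, where C measures the early curvature.

Your sole outcome is Fv/Fm, which uses just the starting and maximum fluorescence. The slope never enters it, so the correction would change nothing.

First, check that the pulse was saturating and that no trace exceeded the detector's range. Then calculate Fv/Fm = (Fm − F0)/Fm for each leaf, defining F0 the same way throughout. Average the three leaves within each tray, because the tray received the treatment. Compare the two sets of six means with Welch's t-test, and give the grower the difference with its confidence interval.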